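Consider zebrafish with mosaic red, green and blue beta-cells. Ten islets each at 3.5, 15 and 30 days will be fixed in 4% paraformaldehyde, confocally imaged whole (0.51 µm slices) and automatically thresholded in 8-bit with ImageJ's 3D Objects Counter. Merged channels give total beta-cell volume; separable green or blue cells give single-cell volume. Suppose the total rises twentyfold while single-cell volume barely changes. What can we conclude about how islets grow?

Your inference rests on total volume being cell number multiplied by mean cell volume, so what matters is whether either measurement becomes biased with age.

Automatic thresholds can move object boundaries, and single cells are more sensitive to this than a large merged mass. Separable cells might also be smaller than those packed into clusters. But a constant bias cancels in the fold change, and enlargement alone would require cells about 2.7 times wider by day 30. That would be obvious in your stacks, which sample each cell over roughly fifteen to twenty slices. Even a missed 50% increase in mean volume would leave about a thirteenfold increase in number. Also, green or blue cells are separable largely because their neighbours happen to differ in colour, which gives little reason to expect severe size selection.

Signal loss deep in the larger islets could shrink the measured total. That would mainly make you underestimate growth. Thresholding could instead fill gaps between cells and inflate it, but by nothing approaching twentyfold. Overlaying the masks on a few older stacks would show either effect.

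You can conclude that the beta-cell compartment grows mainly by gaining cells, with little contribution from cell enlargement. The increase in number is roughly twentyfold, equivalent to a little over four net doublings. These volumes alone do not tell you how much comes from division of existing beta-cells and how much from differentiation of new ones.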